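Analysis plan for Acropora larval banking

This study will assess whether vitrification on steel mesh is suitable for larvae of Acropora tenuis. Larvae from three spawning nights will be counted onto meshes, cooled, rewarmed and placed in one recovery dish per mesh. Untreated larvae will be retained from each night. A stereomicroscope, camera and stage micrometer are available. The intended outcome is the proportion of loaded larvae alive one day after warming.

Body volume will be measured before any count is interpreted as survival. In Lobactis scutaria, mesh vitrification yields normal-looking swimmers with about a third to a half of control volume. The probable cause is fragmentation, which would let one larva be scored several times. Whether Acropora loses volume in this way is not established, so we will check it directly.

At 24 hours after warming, we will count normally shaped bodies swimming directionally and exclude stationary, spinning and irregular pieces. Undersized swimmers would pass this screen. We will therefore photograph swimmers and controls of the same batch and age with the micrometer, in shallow wells with a flat meniscus. An ellipse fitted to each outline will give V = (4/3)πb²c, where b is half its major axis and c half its minor axis. Histograms and medians will be compared within batches, and no count will be rescaled by volume.

Where volumes match controls, we will use ordinary survival scoring. Otherwise, the endpoint will be swimmers recovered per larva loaded, accompanied by relative median volume.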